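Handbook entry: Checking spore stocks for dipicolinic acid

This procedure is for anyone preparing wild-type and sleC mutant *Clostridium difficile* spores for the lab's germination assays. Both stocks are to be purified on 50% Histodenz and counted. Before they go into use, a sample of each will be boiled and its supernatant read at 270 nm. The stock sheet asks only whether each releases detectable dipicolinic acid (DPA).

Use the ordinary reading of boiled supernatant against buffer. That reading misleads with *C. difficile* mutants such as spoVAC and dpaAB, which have almost no DPA but can give a high A270 even unboiled. Those strains need a matched unboiled control and confirmation by terbium fluorescence. Wild-type and sleC spores purified on 50% Histodenz lack that elevated background, so absorbance is a reasonable test for these two stocks.

1. Suspend about 2 × 10^7 spores from each stock in 1 ml of buffer. Equal numbers make the readings comparable.
2. Boil for one hour. This releases the DPA stored in the spore core.
3. Pellet the spores and transfer each supernatant to a clean tube. Spores left in suspension would scatter light.
4. Blank the spectrophotometer with the same buffer and read A270 in a UV-transparent cuvette. Ordinary glass and many plastics absorb at this wavelength.
5. If the reading is clearly above the blank, enter "DPA detected" on the sheet and put the stock into use.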